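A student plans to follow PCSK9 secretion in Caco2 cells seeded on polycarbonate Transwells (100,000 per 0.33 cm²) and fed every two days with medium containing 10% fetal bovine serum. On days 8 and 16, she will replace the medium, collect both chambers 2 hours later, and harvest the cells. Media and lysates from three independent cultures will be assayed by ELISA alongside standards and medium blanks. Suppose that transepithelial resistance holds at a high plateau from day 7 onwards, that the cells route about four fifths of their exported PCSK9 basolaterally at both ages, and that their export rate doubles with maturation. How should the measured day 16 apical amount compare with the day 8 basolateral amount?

If we call the total exported over two hours on day 8 one unit, then 0.8 goes basolaterally and 0.2 apically. On day 16 the insert exports two units, of which 1.6 go basolaterally and 0.4 apically. The question is whether the collected media preserve those amounts.

Leakage could inflate the apical share, but a protein of roughly 75 kDa will barely cross a high-resistance monolayer in two hours, and the barrier is established at both ages. Basolateral recovery could also fall through retention in the filter or recapture by LDL receptors. However, half of the day 8 basolateral output would have to disappear to erase the expected difference. Diffusion through a filter about 10 µm thick takes roughly seconds to minutes, serum proteins limit adsorption, and dilution into fresh medium limits recapture, so a loss that large is unlikely.

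The chamber volumes do matter when she converts the ELISA readings. With typical volumes of 0.1 mL above and 0.6 mL below, half as much protein in the apical chamber would be three times as concentrated. She should subtract the medium blank, which covers any serum signal, and multiply each concentration by its own chamber's volume.

With readings in the standard range, you should expect the day 16 apical amount to be about half the day 8 basolateral amount. Doubling export makes up only part of the fourfold preference for the basolateral side.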